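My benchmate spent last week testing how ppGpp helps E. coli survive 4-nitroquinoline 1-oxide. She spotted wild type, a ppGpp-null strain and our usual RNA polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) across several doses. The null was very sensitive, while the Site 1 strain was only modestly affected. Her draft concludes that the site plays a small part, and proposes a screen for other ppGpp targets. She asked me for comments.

This pattern can arise when a mutation only partly disables an important site. Her allele dates from low-resolution structures and strips away mainly phosphate contacts, leaving the hydrogen bonds to guanine available. It may therefore still bind ppGpp, although that needs direct measurement. Her plates cannot distinguish a small role from incomplete inactivation.

I recommend postponing the screen and building β′ K615A I619A D622A Q623A with full-length ω. This removes base recognition and packing along with one backbone contact. She should expect it to fall near the null on the same plates, which would reverse her conclusion.

The revised draft needs binding evidence too. She should titrate elongation complexes containing each polymerase against 0.1 µM radiolabeled ppGpp, spot them onto nitrocellulose, and compare bound fractions. The new mutant should give too little signal for a fit.

Since that enzyme elongates slightly faster by itself, she should also show that it does not further sensitize ppGpp-null cells. Any gap remaining between the pocket mutant and the null could then justify a screen.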